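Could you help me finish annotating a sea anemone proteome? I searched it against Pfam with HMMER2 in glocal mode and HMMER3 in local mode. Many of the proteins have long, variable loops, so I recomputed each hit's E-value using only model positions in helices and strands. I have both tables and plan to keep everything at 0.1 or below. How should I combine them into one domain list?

First, give each program its own measured cutoff. After this fold-critical rescoring, HMMER3's reported false hits tend to look more significant than HMMER2's, and 0.1 can admit half or more of the false hits from either.

1. Run SCOP sequences through both pipelines, reserving some superfamilies for validation.
2. Map each superfamily to all its Pfam models. Label hits to other models as negatives, inspecting strong ones for real structural similarity.
3. For each program, calculate FPR(t) = negatives with core E ≤ t divided by all reported negatives.
4. Choose cutoffs giving the same target rate. Expect HMMER3's to be roughly 100 to 1,000 times smaller. That range rests on limited evidence, so check errors and sensitivity on the reserved superfamilies.
5. Before filtering your anemone hits, pair those sharing a model and overlapping by at least 90%. Rank them by averaging (1 − FPR) × model coverage over both programs, with zero for a missing hit.

Report counts too, since this FPR does not tell you what fraction of your accepted annotations is wrong.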